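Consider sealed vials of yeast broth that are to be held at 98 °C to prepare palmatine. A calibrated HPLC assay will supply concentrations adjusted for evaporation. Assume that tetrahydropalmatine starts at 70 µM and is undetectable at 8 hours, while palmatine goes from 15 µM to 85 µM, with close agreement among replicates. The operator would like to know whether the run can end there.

Each substrate molecule can supply one palmatine molecule. Starting from substrate S0 and product P0, the highest possible product concentration is therefore S0 + P0. At a later product reading P, further heating can add at most S0 + P0 − P.

In heated yeast broth, that margin is usually still large when the substrate disappears, which is why palmatine can keep rising for many hours. Here it is 70 + 15 − 85 = 0 µM. All the starting substrate is already accounted for as new palmatine, so the operator should end the run at 8 hours.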